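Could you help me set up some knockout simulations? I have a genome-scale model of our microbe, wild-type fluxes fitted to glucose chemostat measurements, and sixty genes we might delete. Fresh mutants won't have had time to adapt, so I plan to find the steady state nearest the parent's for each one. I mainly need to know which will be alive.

Define "nearest" by metabolite turnover. Multiplying a reaction's coefficients by ten leaves its chemistry intact but cuts its flux tenfold, so summed flux differences, absolute or squared, can make survival depend on notation.

Split reversible reactions into nonnegative directions in both model and reference w. With coefficients S, each internal metabolite's turnover is tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, in which that factor cancels. For each knockout, minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0 and your bounds, with the lost reactions shut. The biomass flux then gives your predicted growth.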